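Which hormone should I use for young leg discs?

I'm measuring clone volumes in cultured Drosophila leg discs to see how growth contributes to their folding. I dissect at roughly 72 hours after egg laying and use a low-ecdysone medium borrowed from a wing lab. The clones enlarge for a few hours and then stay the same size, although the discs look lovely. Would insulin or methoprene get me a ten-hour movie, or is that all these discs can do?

Before either hormone, try adenosine deaminase at 8.3 ng/ml (8.3 µl of freshly diluted 10 µg/ml enzyme in 10 ml). It clears adenosine, which can stop fly cells multiplying even in tissue that looks good. This advice comes from qualitative experience with young wing discs, where methoprene reportedly did nothing useful, so verify it for legs. Give siblings enzyme or vehicle straight from dissection, then compare late volume growth and mitoses. If the enzyme keeps them going, your medium was limiting them. If not, look at oxygen, squashing and insulin.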